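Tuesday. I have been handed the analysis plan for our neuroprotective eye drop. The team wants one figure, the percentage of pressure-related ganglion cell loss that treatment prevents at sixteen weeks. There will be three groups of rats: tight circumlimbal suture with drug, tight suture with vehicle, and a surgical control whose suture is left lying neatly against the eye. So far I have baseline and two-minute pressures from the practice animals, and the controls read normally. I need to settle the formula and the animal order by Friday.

A loop lying against a rat's eye can leave pressure normal on the day and still cause lasting hypertension three to five weeks later. That affects my formula:

Protection (%) = 100 × (drug − vehicle) / (sham − vehicle)

Each term is a mean cell count. If my shams lose cells, the denominator shrinks and I flatter the drug. Ordering older rats won't help, because the rise also occurs after the eye stops growing. So I have to fix the surgery first.

1. I'll keep the placement standard, with 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, and a slipknot secured by three simple throws.
2. Above all, I'll ask for very slack shams, with the exposed thread standing visibly clear of the conjunctiva once the knot is finished. Flat loops get redone, even if forceps pass.
3. I have no established gap size to give the surgeon, and the evidence is slim. We'll photograph pilot eyes, track them for five weeks or longer, and reproduce the fits that hold normal pressure.
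4. We'll keep the two-minute reading to confirm that tight loops reach roughly 45 mmHg. I can't clear a sham with it.
5. I'll schedule awake tonometry for all three groups every Monday at nine through week sixteen.
6. I'll specify now that a sham needs at least 80% of its readings under 20 mmHg, after checking that cutoff against our baselines. I'll also plot every eye, since a late climb could slip through, and list all exclusions.
7. I'll order enough to lose roughly a quarter of the shams, as a loose planning guess. Second eyes aren't spares, because they tend to follow their fellows.

If the team adds visual acuity, I'll compare it against shams as well as baseline, since even slack loops can cost some vision.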